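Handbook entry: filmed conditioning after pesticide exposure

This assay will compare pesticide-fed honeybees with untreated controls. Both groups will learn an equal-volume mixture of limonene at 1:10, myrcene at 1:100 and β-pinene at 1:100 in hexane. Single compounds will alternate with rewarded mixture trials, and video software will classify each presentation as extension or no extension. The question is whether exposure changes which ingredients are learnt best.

1. Verify that additional bees from both treatments learn and discriminate each compound at 1:1000, to exclude poor detection.
2. Run every compound at 1:1000 first. In untreated bees, only the dominant limonene matches the mixture there.
3. Run 1:100 and 1:10 afterwards. By then all three match it in controls, concealing limonene's advantage.
4. Where your scores agree, write that "the advantage disappeared in later, stronger tests". Blaming stimulus strength or the intervening rewards would overreach, since both increase together.
5. Judge the pesticide's effect on the ranking from the 1:1000 scores.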